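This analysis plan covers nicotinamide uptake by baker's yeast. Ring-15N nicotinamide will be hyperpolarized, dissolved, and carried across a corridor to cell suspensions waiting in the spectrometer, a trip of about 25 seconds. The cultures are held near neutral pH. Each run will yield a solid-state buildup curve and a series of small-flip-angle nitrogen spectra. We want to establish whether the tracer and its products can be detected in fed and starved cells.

A hasty analysis would blame empty spectra on the yeast, although neutral transfer erases this tracer's polarization at low field. We will therefore carry it in ordinary water at pH 12–13, without a protective additive or transfer magnet. Milder alkali is insufficient for the best lifetime, which keeps rising far beyond the pKa of 3.35. We will avoid D2O, which fails at neutrality and lowers T1 and polarization in base. Pretitrated acid will be added at the magnet, immediately before delivery to cells. Because laboratories disagree, cell-free runs at both pH values will check survival first.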